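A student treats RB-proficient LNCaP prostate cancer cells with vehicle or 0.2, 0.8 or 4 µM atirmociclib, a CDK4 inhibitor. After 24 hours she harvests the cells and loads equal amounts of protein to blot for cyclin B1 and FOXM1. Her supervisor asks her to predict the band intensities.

Question 1. What is the usual prediction, and its flaw?

Answer. Bands are expected to fade to a plateau. However, micromolar atirmociclib may also reach CDK1 or CDK2, stalling cells in G2/M, where both proteins abound.

Question 2. What should she predict?

Answer. After comparing her doses with the whole CDK inhibition profile, she should sketch suppression followed by partial recovery at 4 µM, generally below vehicle.

Question 3. How can she test this unproven mechanism?

Answer. She should measure DNA content and growth, including RB-deficient cells. G2/M accumulation and growth inhibition without RB suggest additional targets.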